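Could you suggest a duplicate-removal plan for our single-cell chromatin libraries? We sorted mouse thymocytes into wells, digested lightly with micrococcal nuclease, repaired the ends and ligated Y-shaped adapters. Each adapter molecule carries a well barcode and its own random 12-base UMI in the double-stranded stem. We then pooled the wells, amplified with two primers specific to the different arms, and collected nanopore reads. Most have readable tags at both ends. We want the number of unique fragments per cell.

The standard approach treats the two UMIs as independent labels that jointly identify a molecule. It has a flaw in single-adapter Tn5 libraries barcoded by droplet PCR, where most dual-barcode reads carry one UMI twice, probably because strands fold back and copy their own tag. Your UMIs were attached in two separate ligations before any amplification. That cause is absent, so the standard approach is right.

1. Locate the adapters and extract the well barcode and UMI from each end. Reverse-complement the far tag so that both are read in the same direction.
2. Match the barcodes to your known well list, allowing for sequencing errors. Set aside reads whose ends clearly belong to different wells as possible chimeras.
3. Trim and align the inserts. Order each UMI pair by its left and right genomic ends, so that reads from opposite strands receive the same label.
4. Group reads by well and fragment coordinates, allowing a few bases of alignment uncertainty.
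5. Within each group, cluster the UMI pairs by edit distance, comparing left with left and right with right across reads. Choose a tolerance that pairs from unrelated loci rarely pass. At 2% error per base, only about 62% of reads have all 24 UMI bases correct, so exact grouping would inflate your counts.
6. Count each cluster once. Assign a read with one legible tag to an existing cluster when the match is unambiguous, and count it separately if it represents a new fragment. Never use one end's UMI to correct the other's.

As a check, compare the distances between each read's two UMIs with distances after shuffling within wells. The distributions should look alike. Exact matches should occur at about 4^(−12), or one in 17 million, for uniformly random bases. A large excess would be a reason to check whether the parser is reading one tag twice.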